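Detergent treatment is meant to make infected samples safe to remove from containment. Unheated SDS strongly inactivates free hantavirus, yet infected cells can remain infectious after it. Possibly the viscous cell debris shelters the virus, or there is too little detergent per cell. The treatment must therefore be validated on the actual material.

More broadly, a chemical's effect on something cleaned of its surroundings can be much harsher than its effect on the same thing left among them.

**Worked case**

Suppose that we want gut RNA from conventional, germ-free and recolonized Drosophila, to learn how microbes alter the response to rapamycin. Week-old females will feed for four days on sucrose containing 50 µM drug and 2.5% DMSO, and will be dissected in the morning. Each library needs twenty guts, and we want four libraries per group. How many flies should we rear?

The obvious calculation assumes that cleaned and uncleaned animals survive the exposure equally. Yet the germ-free fly resembles the free virus, the conventional fly resembles virus within cells, and the solvent stands where the detergent did. No common mechanism is implied, and here the aim is survival, so the most sensitive group must set the dose. Otherwise, germ-free samples may run short, and their RNA will come from stressed survivors whose state could be misread as a response to rapamycin.

DMSO at 2.5% can kill germ-free adults on its own, although conventional adults tolerate it. The reason is unknown, and neither spare flies nor a solvent-free control will repair the samples. Plan on 0.25% for all groups, adding 250 µL of 20 mM stock per 100 mL. Run a four-day pilot of drug, vehicle and plain sucrose in each condition, without assuming that recolonization restores tolerance. Once vehicle and plain sucrose give matching survival, divide the eighty flies needed per group by its surviving fraction, and add a margin for failed dissections.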